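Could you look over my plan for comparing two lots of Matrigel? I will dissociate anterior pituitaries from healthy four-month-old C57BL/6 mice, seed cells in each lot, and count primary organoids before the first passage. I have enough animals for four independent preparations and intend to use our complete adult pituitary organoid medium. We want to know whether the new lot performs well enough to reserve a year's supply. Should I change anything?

Your medium suits this job. It becomes a concern when yield from seven-day-old mice is being measured, since those cells form fewer primary organoids in the complete recipe than in a reduced one. A comparison with adults can then understate the neonatal advantage. Your donors are all healthy adults, and you stop at the primary count. Reducing the medium makes no detectable difference to that yield, so an ordinary paired lot test will do.

1. Decide beforehand how much loss of yield you would accept from the new lot, based on what your routine experiments need.

2. Make one batch of complete medium for the whole test. Thaw both Matrigel lots on ice and handle them identically.

3. Keep your four preparations separate. Count viable cells in each, then divide it between the lots so that every preparation serves as its own control.

4. Seed several drops per lot from each preparation. A workable choice is 10,000 cells in 30 µl of 70% Matrigel, with 10 µM Y-27632 at seeding, although your established setup is fine if it matches across lots.

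5. Put both lots on each plate, feed them on the same schedule, and have a colleague code the wells.

6. Count after the same number of days in culture, before passaging. Use a fixed size cutoff, such as 100 µm across.

7. Average the drops within each preparation and lot, and calculate organoids per cell seeded. Divide the new lot's yield by the old lot's yield for each preparation. Those four ratios are your replicates, so report their spread along with their average.

Go ahead in complete medium, and reserve the new lot if the ratios consistently clear the limit you set.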